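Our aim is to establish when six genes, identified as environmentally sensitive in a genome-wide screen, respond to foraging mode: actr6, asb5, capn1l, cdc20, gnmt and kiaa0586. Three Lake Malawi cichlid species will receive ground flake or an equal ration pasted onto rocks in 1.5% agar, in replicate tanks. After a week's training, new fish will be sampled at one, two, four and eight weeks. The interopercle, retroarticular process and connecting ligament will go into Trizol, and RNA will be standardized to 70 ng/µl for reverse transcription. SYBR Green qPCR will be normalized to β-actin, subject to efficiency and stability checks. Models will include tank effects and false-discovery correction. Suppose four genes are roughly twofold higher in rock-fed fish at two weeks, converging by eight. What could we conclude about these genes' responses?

The obvious reading is that four of the six genes respond transiently to foraging mode, with expression about twofold higher in rock-fed fish at two weeks and little difference left by eight.

The genes were chosen because they had already appeared environmentally sensitive, so their behaviour might be peculiar to that set. This would matter if we used four out of six to estimate how much of the bone regulatory network responds, or treated their timing as typical of it. Our question, however, is when these particular genes respond. Selecting them cannot create a difference between treatments in new fish, nor make that difference appear at one sampling point and fade at another. Any that passed the screen by chance would simply tend to show no effect here.

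A shared twofold rise could also come from β-actin falling by half, but that would lift all six ratios, and a shift of about one cycle at standardized RNA input is what the stability check should detect. Flake-fed fish sampled at the same times account for age and time in the experiment, while equal rations limit differences in food supply. Replicate tanks and false-discovery correction guard against an unusual tank or a chance hit among the comparisons.

We will report the rock-to-flake ratio and its confidence interval for each gene at each time, accounting for species, and use the treatment-by-time interaction to establish convergence. The one- and four-week samples will bracket onset and decline, with times counted from the end of training. The other two genes will be reported as showing no detectable response at the times sampled.

The straightforward reading holds: in this bone and ligament complex, rock feeding raises expression of these four genes roughly twofold relative to flake feeding by two weeks, and the difference subsides by eight.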